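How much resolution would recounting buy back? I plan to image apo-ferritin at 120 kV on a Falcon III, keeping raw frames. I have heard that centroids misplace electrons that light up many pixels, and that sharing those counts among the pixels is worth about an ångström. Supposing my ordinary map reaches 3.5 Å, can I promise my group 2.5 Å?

Promising 2.5 Å would confuse maps made solely from large events with your whole map, where they supply only about a quarter of the counts. With alignments unchanged, expect roughly 0.1 Å at most. Starting again from motion correction can bring about half an ångström for a mid-sized complex, though the extra could come from motion correction, alignment, particle selection or defocus fitting. Give each pixel 1/N of a count wherever an event's size N is five or more, leave smaller events at their centroids, and rerun everything. Promise only a modest improvement.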